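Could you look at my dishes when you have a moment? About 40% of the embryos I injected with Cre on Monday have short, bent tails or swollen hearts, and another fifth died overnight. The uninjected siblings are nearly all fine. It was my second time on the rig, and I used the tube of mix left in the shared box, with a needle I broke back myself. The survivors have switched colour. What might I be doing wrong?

From your description, my best bet is that the embryos got too much mix, probably through a needle broken a little too wide. That is very common on a second attempt. The colour switch shows that the Cre is active and getting in, and the healthy siblings make a bad clutch unlikely.

These are the things I would fix, likeliest first:

1. The drop was too large or the tip too blunt. Break a new needle back a little at a time, aiming for an opening of about 5 to 10 µm. Inject into mineral oil over a stage micrometer and adjust to 1 nL, about 125 µm across. A 200 µm drop is already over 4 nL. Check that the needle doesn't leak between pulses, and remeasure after any further break.
2. The shared mix was too strong or had deteriorated. Excess Cre is toxic, and a leftover tube may have evaporated, become contaminated or been made for another purpose. Make your own from a fresh aliquot at the lab's working concentration, keep it on ice and spin it before loading. If it is TAT-Cre protein, that should be about 1 µg/µL for a 1 nL drop. Check that the tube wasn't undiluted stock, which can be ten times stronger, enough to cause losses like yours.
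3. The embryos were injured during injection. Enter once, smoothly, at the one-cell stage, withdraw along the same line, and keep them wet. Leaking yolk and deaths within a few hours point to this cause.

To tell these apart, split one clutch into groups of about 40: uninjected, buffer only, fresh mix, fresh mix at half strength, and the old mix, all injections at a measured 1 nL. If buffer alone harms them, work on the needle and handling. If only the old mix does, discard it. If fresh Cre does too, use the lowest dose that still switches evenly. If all are healthy, Monday's needle or volume was the likely culprit.

Remove dead embryos that afternoon, keep about 50 per dish at 28.5°C, and score health at one and two days. Check switching at four days, when leftover original colour will show whether half strength has left them mosaic. Leave Monday's deformed fish out of any experiment and euthanise them. If the trouble continues, ask an experienced injector to do a row with your needle and then watch you do one.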